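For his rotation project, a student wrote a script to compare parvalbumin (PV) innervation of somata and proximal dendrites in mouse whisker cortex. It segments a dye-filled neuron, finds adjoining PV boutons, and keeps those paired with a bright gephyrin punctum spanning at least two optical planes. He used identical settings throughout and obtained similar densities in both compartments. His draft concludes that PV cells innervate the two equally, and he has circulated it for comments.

Identical settings do not guarantee equal detection. Gephyrin fails to show at something like a tenth of dendritic PV synapses and a fifth to a third of somatic ones. His apparent tie could conceal a somatic preference, and demanding large, bright puncta probably adds to the loss.

I would ask him to repeat the staining with VGAT and GABA-A receptor α1. The script should retain touching PV boutons that contain VGAT and face α1 on the neuron's surface, initially within 0.15 µm edge to edge in 3D. Gephyrin becomes an annotation only. He should vary his background-based thresholds and show total contacts beside confirmed ones for each cell and compartment.

He also needs separate miss rates for soma and dendrites, because the gephyrin figures are thinly supported and α1 coverage is unproven. An independently identified subset, ideally from electron microscopy, would supply them. After subtracting chance matches estimated from a shifted receptor channel, he can divide each count by its detection rate and revisit the claim.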